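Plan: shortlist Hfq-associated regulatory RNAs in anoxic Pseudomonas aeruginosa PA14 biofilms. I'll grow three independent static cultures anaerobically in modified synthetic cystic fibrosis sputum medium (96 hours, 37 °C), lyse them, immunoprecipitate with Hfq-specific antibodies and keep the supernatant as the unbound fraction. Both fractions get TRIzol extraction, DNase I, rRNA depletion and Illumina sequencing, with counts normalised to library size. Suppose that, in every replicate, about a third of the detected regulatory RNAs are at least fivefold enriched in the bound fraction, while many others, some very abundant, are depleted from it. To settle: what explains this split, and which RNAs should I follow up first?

Hfq immunoprecipitation was developed largely on planktonic bacteria. It relies on a soluble lysate, complexes that survive handling, and beads that retain little RNA by themselves. An old biofilm adds polysaccharide, extracellular DNA and dead cells, so the main question is whether matrix could carry RNA down independently of Hfq.

Some carryover is likely, but indiscriminate trapping would roughly sample the lysate, pushing ratios towards one and favouring abundant RNAs only in raw counts. To create this split, it would have to prefer the same subset at least fivefold in every culture while excluding some very abundant species. That is much less likely than selective binding by Hfq. A control-antibody or hfq-deletion pull-down can catch the occasional sticky RNA during validation.

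Library-size normalisation also matters, because a few dominant binders can consume much of the bound library and make weaker partners appear depleted. This could move borderline RNAs, so depletion does not prove an absence of binding. It does not erase the large preference separating the two groups.

The split is best explained by selective association with Hfq, reflecting binding motifs and competition for a limited protein pool. Abundant depleted species probably include RNAs with other partners, such as 6S RNA and tmRNA. Follow-up should begin with RNAs that are both consistently enriched at least fivefold and well represented in the bound fraction. If CrcZ is among them, it deserves priority because it can sequester Hfq, followed by enriched RNAs relevant to anoxia, such as PhrS, and strong uncharacterised candidates.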